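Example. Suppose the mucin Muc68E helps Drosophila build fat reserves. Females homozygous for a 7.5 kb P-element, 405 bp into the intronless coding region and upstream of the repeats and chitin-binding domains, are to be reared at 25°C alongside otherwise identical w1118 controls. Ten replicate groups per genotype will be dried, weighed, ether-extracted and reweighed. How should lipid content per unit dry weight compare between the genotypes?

A misleading result could arise if the insertion were confirmed and the weighings were sound, yet the mutants still made functional mucin. Transcription can continue through a P-element or start within it, so downstream RNA might be detectable. To conceal the phenotype, however, that RNA would have to yield a substantial amount of working, secreted protein. Here 7.5 kb of foreign sequence interrupts the coding region after about 135 codons, before the repeats and chitin-binding domains. Translation from the normal start should terminate within the insert, and the gene has no introns whose ordinary splicing could remove it. A product initiated downstream would lack the amino-terminal signal peptide needed for secretion and mucin glycosylation. Rescue through cryptic splicing is conceivable but unlikely to be efficient, so the allele should be null or nearly so.

A second possibility is that the element's marker causes a difference. If it carries mini-white, the mutants regain some white function that w1118 controls lack, and white can influence metabolism and behaviour. That would matter most for a very small lipid difference. Nothing given suggests an effect large enough and in the right direction to cancel a real storage defect, and the matched background removes the broader genetic concern.

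The measurement itself suits the question. Ether removes mainly neutral storage lipid, and dividing the lost mass by initial dry weight allows for differences in body size and hydration. Smaller flies would not score as leaner unless they had lost proportionally more fat than other tissue.

Under the stated supposition, the homozygous Muc68E females should have less lipid per unit dry weight than the w1118 controls, seen as a smaller fractional weight loss on extraction. The size of the reduction cannot be predicted from the information given, but residual gene function is unlikely to hide it.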